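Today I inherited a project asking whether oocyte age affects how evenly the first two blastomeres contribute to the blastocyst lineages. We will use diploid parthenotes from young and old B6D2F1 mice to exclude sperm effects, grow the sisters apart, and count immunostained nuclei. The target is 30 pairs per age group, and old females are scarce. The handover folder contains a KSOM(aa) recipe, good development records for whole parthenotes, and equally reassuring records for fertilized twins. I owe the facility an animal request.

What I lack is any record of embryos that were both activated and divided. That combination can do very badly in KSOM(aa) despite success with each treatment alone. If I borrow a rate from the folder, I could use up the old females and mistake a medium problem for aging. I cannot assume this happens in B6D2F1, since the evidence covers only B6C3F1 oocytes in homemade medium at atmospheric oxygen. I have to measure it.

I will start with the commercial human IVF medium SAGE 1-Step and set G-TL against it. Each activation batch gets shared between them until each has roughly 25 split parthenotes. Whole parthenotes and fertilized twins will run alongside, although their health cannot clear a medium for my purpose. If they grow and my halves stall, I change medium first.

Separation must happen within five hours of cleavage. Each cell then gets 75 µL in its own round-bottomed well of a 96-well plate, with no oil and no refeeding, for 72 hours at 37°C in air with 6% CO₂.

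Survival at the bench tells me little, so I will tally pairs with zero, one and two blastocysts by medium. The share with two is q, which I also need to check in old oocytes. My request per age group is 30/(a × s × q × r) oocytes, with a for diploid 2-cell yield, s for pairs surviving separation, and r for pairs retained through imaging. I will enter q at its lower confidence bound.

Finally, I will count NANOG epiblast, SOX17 primitive endoderm and CDX2 trophectoderm, and take larger-to-smaller sister ratios, listing zeros apart. Binomial partitioning will show how much inequality small counts produce by chance. Roughly twofold epiblast differences with nearly equal trophectoderm would be ordinary, and would not by themselves make me distrust the culture.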